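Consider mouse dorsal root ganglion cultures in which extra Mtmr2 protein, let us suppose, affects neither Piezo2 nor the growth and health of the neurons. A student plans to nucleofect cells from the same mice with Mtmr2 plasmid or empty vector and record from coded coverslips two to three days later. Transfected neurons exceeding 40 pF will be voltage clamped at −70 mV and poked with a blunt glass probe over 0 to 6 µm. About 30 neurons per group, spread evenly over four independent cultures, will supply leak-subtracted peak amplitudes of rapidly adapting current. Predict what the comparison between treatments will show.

Rapidly adapting currents evoked by poking these neurons are carried mainly by Piezo2. Their peak amplitude depends on the number of available channels, how readily indentation opens them and the driving force. By our assumption, extra Mtmr2 leaves both the channel and the cells unchanged, and the holding potential is the same throughout.

We might wonder whether nucleofection, which stresses neurons, could itself reduce the currents. To create a difference it would have to affect one group more, yet both undergo the same procedure, come from the same mice and meet the same size criterion. Variation between cultures falls evenly on both treatments, and coding the coverslips keeps expectations from steering cell choice or probe placement.

Individual amplitudes will scatter widely, perhaps from roughly a hundred picoamperes to over a nanoampere, so the two means will not match exactly. Currents will grow with indentation in both groups, and the student should find overlapping stimulus–response curves, with no difference between Mtmr2 and empty vector beyond sampling variation.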